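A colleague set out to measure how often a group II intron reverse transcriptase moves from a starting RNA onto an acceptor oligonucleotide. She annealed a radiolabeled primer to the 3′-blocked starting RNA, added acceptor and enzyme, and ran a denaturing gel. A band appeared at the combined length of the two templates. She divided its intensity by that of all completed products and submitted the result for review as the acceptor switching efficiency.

The band's length does not establish that it contains acceptor. The enzyme can enter another starting RNA internally or at its blocked end, and free primer may initiate at template ends. She should sequence every longer band without selecting for acceptor. Her numerator should sum each band's intensity times the fraction of its reads showing a properly primed, complete first copy continuing into acceptor. Her denominator should be the completed, unswitched signal plus each longer band's properly primed, completed share. This correction is unvalidated, so she should cross-check against a no-acceptor lane.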